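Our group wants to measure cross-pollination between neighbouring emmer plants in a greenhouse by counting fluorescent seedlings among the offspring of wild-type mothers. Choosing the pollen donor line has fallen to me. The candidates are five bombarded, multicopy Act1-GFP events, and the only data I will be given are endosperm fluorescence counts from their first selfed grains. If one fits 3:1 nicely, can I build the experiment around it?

I cannot yet, because our estimate depends on carriers glowing as seedlings. In emmer like ours, fluorescent endosperm can precede a dark seedling, sometimes across a whole event, and 3:1 does not rule that out. Such a donor would make real cross-pollination look rare or absent.

For every candidate, I will raise about 30 fluorescent grains beside some dark ones and wild type, then score the seedlings. I will choose a donor whose fluorescent grains all give fluorescent seedlings, and confirm that in a hand cross to wild type before we start.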